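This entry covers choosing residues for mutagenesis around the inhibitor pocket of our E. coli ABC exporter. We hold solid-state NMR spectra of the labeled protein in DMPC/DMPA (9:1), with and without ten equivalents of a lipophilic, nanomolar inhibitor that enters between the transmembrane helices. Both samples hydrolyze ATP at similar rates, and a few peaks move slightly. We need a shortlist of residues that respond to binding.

The usual approach is to rank the peak shifts, but this assumes an occupied pocket. Ours is probably mostly empty. DMPC/DMPA can demand around 30 times more inhibitor than native-like lipids, perhaps through poor penetration. That estimate has thin support, so measure the dose first.

1. Reconstitute in DMPC/DMPA and POPE/POPG (4:1) at matched lipid-to-protein ratios, because good basal activity does not establish drug sensitivity.
2. Assay both from 1 to at least 300 equivalents, since the response may come late. Preincubate for one hour at room temperature and normalize to each mixture's solvent control.
3. Calculate maximum membrane loading as inhibitor/(inhibitor + lipid), in moles. Favor the mixture inhibited at low loading, because heavy loading can disrupt bilayers.
4. Confirm basal activity and the spectral fingerprint in that mixture, to check that the protein tolerates it.
5. Record new spectra without inhibitor and at the verified dose, because lipids alone can move peaks. Shortlist residues from this pair only.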